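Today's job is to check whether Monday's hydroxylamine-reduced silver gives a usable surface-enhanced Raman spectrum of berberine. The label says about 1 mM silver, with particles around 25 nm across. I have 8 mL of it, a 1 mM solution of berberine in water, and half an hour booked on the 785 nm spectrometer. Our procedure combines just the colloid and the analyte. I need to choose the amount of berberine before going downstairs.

Most people would start with 10 µM or more to be sure of covering the silver. Here that would throw away much of the signal, because berberine is also the aggregating agent and its dose determines which clusters form. I should expect a sharp maximum near 1 µM and a plateau several times lower at 10-100 µM. Going down to 0.1 µM would leave nothing detectable.

The coverage formula, c = Nπd²/a, with molar particle concentration N, diameter d and molecular footprint a, will not help. Depending on how I estimate N, it gives roughly 0.2 to 5 µM, which spans the entire peak.

I will dilute 20 µL of my solution to 1 mL to make 20 µM, add 50 µL of that to 950 µL of colloid, and measure straight away, integrating 1242-1308 cm⁻¹.

The optimum is approximate, so if the spectrum disappoints I will try 0.5 and 5 µM in fresh portions before blaming the batch. I will compare their extinction near 700 nm at equal ages and favour the strongest band. A colour change alone would not exclude an overdose.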